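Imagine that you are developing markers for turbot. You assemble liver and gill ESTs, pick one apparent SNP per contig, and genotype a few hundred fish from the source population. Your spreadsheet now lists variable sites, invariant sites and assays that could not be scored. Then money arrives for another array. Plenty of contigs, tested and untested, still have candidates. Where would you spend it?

These predictions arise wherever aligned reads disagree, so a couple of faulty reads can scatter false SNPs along a whole contig. One invariant site therefore discredits its neighbours. An unscorable assay probably just hit an intron or a variant beneath an oligo. So spend on untested and unscorable contigs alike, at fresh oligo sites, and buy invariant contigs last. If the former cost two assays per marker, expect the latter to cost three. That is a lightly tested rule, so work out the cost for each group when your own genotypes return.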